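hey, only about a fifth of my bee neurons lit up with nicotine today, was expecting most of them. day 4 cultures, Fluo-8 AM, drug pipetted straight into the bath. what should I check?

I'd check delivery first. Bee nicotinic receptors desensitise quickly, so nicotine spreading slowly through the bath can activate nearby cells and silence the rest. Responders clustered near where you pipetted would support that. Try a one to two second puff of 100 µM close to the cells, or fast perfusion, with three to five minutes of washing between trials. If you only have a hand pipette, rapidly add an equal volume at twice the final concentration.

Next is the agonist. Nicotine is only a partial agonist on many bee neurons, so compare it with 100 µM to 1 mM acetylcholine. Poor loading or unhealthy cells come after that, and finishing with about 50 mM KCl tests for both.

Run all three on one fresh dish. If fast nicotine works, it was delivery. If acetylcholine recruits many more cells, use that or carbachol. If only KCl works, suspect receptor expression or cell type, and compare another prep and culture age. If KCl fails too, check that the saline contains calcium, then add 5 µM ionomycin. A strong rise points to poorly excitable cells, while little change in dim cells calls for fresh dye.

Count responders as a fraction of KCl-positive cells, since glia and dying cells drag the percentage down. Use a new dish for each bath addition, because the first dose exposes every field.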